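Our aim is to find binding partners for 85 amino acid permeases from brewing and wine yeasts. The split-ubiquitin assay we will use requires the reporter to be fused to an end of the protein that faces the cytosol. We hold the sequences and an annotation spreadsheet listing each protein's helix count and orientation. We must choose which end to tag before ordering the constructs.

Spreadsheets like ours usually arise when an annotation pipeline passes every translated gene through one topology predictor, chosen for its overall accuracy. Related permeases present it with nearly the same problem each time, so one error can spread across the family. Dropping a single helix can put a terminus on the wrong side and misdirect our tagging.

We will therefore first compare several algorithms on experimentally characterized permeases from each large subfamily, giving no automatic preference to profile-based tools. Any targeting peptides will be removed beforehand, and ends created by signal peptide removal will be set as non-cytosolic.

Tags will be placed using a topology hidden Markov model constrained by each label's share of the weighted vote. Predictors will carry their measured per-protein accuracy. Experimental topology will carry about 20 when a homolog exceeds 40% identity and 80% of query length, with every helix aligned. Disputed or atypical results will be reviewed before ordering.

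Family-level evidence is inconsistent and limited to GPCR counts, so we will also verify orientation against our characterized permeases.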